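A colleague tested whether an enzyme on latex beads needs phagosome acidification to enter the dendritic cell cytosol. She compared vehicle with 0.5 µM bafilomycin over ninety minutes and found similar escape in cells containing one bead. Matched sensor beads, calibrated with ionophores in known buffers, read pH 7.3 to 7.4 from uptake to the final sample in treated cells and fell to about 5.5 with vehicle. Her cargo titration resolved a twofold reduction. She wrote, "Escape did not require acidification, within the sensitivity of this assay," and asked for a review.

Her conclusion can stand. An unchanged result with bafilomycin becomes misleading when the drug leaves a modest pH drop that is still enough to release the cargo. This can happen in dendritic cells at the dose she used. Where it remains possible, the claim should stop at "strong acidification is not required" until pH has been measured and a second neutralising treatment, such as ammonium chloride, has been tried. Results differ among laboratories, so the thing to check is the pH in the treated cells themselves.

Here, the calibrated readings show that those phagosomes stayed neutral for the entire assay. The vehicle cells confirm that the sensor responded and that these phagosomes normally acidify. Escape therefore continued with no residual acidity to explain it, and she has no need to add a weak base to exclude that explanation.

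She should go ahead with the ordinary comparison of drug and vehicle, show the pH traces beside the escape data and give the twofold detection limit in the legend. I would approve the sentence as written.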